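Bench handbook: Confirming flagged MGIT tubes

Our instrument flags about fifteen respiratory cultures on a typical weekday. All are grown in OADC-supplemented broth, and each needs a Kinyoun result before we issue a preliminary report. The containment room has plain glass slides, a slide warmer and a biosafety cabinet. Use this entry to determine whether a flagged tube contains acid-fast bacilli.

The albumin in this broth holds bacilli poorly after heat alone, but becomes a good adhesive when UV-C follows the heat.

1. Spread 30–50 µL across a 1 cm circle and let it dry fully. Add nothing, because OADC supplies enough albumin.
2. Warm the slide at 65°C for 2 hours to provide the initial fixation.
3. Leave it face up and uncovered under the closed cabinet's germicidal lamp for at least 4 hours. **Never skip this step, because rinsing can otherwise strip a positive smear bare.** Ten minutes in a crosslinker at about 3.5 mW/cm² also works.
4. Stain with the usual precautions, since cells may remain alive.
5. Include uninoculated broth, because the film retains more red background and debris, and false-positive rates are unknown.
6. Check each new lamp, because outputs differ. Count coded triplicate slides at several exposures against paper-shielded partners, and keep the shortest time giving plentiful, well-stained bacilli.
7. Validate sparse samples separately, because UV can weaken acid-fast staining.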